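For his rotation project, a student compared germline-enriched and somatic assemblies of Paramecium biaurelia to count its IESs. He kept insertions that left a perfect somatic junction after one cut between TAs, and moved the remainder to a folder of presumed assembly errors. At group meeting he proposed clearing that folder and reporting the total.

That folder may contain real IESs. Two elements a few retained bases apart align as one, and a single cut wrongly removes their spacer. Before counting, he should retest the rejects, along with uncalled sites where read alignments end in clusters. He should find two neighbouring somatic TAs, locate them with the same spacer inside the germline segment, and split there. Both pieces must be TA-bounded, reach about 26 bp, and restore the somatic sequence exactly when removed. Splitting is unbenchmarked, so spanning reads must confirm each pair.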